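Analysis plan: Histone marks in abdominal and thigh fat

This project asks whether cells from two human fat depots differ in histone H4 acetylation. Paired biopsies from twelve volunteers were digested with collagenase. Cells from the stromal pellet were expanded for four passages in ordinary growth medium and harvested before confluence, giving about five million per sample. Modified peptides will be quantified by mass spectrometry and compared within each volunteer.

The choice of preparation depends on the cells being lysed. Mature white adipocytes are almost entirely oil, and isolating their nuclei can give poor, uneven histone yields while removing little unwanted protein. Such cells are better homogenized whole in 0.33 M sulfuric acid, with the oil removed afterwards. Our samples, however, are undifferentiated stromal cultures. They have no large fat droplet, their nuclei pellet readily, and their cytoplasm is worth removing. We will therefore isolate nuclei as usual.

Cells will be lysed in cold hypotonic buffer containing protease and deacetylase inhibitors. Nuclei will be pelleted, resuspended in 0.2 M sulfuric acid and rotated for 2 hours at 4°C. After clearing at 16,000 × g for 10 minutes, histones will be precipitated with trichloroacetic acid, washed in cold acetone and inspected on a Coomassie gel.

Both samples from a volunteer will be propionylated and digested in the same batch, then injected in random order. Each acetylated form will be expressed as a fraction of its peptide's total signal. Depots will be compared by paired tests with false discovery rate correction.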